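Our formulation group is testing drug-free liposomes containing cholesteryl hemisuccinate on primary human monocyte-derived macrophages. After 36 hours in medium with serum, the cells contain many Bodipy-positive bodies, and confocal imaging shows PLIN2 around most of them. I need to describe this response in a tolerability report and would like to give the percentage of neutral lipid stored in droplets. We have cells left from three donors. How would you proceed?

Use the remaining cells to test those bodies for a lysosomal membrane. In mouse macrophages given the same hemiester in LDL, PLIN2 can encircle lipid that other evidence places in endolysosomes. Counting rings could therefore make a lysosomal storage problem look like ordinary fat storage. Findings differ between laboratories, and that evidence does not cover liposomes or human cells, so check each donor.

1. Run untreated, liposome-treated and acetylated LDL wells, measuring viability because the hemiester can be toxic.
2. Label PLIN2, LAMP-2 and neutral lipid in the same cells.
3. Take line profiles through individual bodies in single optical sections. A Bodipy core between two LAMP-2 peaks is endolysosomal, even with PLIN2 present. Use a threshold that leaves acetylated LDL droplets negative.
4. For each cell, divide the volume of PLIN2-positive bodies lacking LAMP-2 rings by total Bodipy volume, and multiply by 100. List endolysosomal, double-positive and unresolved material separately.

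Until then, the report should say "PLIN2-decorated neutral lipid structures" and leave the compartment unassigned.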